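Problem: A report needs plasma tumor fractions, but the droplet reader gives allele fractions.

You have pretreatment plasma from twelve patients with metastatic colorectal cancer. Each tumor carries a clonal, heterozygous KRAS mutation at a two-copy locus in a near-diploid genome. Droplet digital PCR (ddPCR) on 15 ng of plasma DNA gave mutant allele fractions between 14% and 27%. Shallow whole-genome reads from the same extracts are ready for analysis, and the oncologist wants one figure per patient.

Most people would double the allele fraction and check it against ichorCNA, and here that is correct.

Trouble arises when ddPCR finds little or nothing. A negative at one locus does not cap the genome-wide tumor fraction. Separately, ichorCNA levels off near 5% in some datasets and drops to zero in others, even with tumor DNA present. Interpreting such samples requires a floor measured from held-out healthy plasma and known low-burden patient plasma. Your lowest allele fraction, however, is 14%. Every assay has found its target, and the implied burdens are several times higher than such a plateau, so proceed normally.

1. Confirm that the control wells behaved and that positive and negative droplets separate cleanly.
2. Calculate tumor fraction as 2 × allele fraction. Doubling applies because each tumor cell contributes one mutant and one normal copy. Your samples span 28% to 54%.
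3. Count the sequencing reads in genomic bins, correct for GC content and mappability, and run ichorCNA with your standard settings and normal panel.
4. Inspect each copy number plot to see that the fitted states follow the visible gains and losses.
5. Compare the two estimates. If they differ widely, check sample identity and the alternative ploidy solutions. A tumor with few copy number changes gives ichorCNA little to measure.
6. Report the doubled ddPCR value, state the copy number assumption, and list the sequencing estimate as a cross-check.

This batch needs no additional low-range calibration.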